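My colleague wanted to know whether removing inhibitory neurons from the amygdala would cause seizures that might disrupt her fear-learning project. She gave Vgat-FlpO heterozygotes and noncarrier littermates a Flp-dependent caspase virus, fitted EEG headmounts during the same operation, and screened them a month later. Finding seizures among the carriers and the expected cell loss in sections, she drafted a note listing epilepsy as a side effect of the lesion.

On review, that attribution goes beyond her data. Every lesioned mouse also carried an insertion in the vesicular GABA transporter gene, and such mice can seize after injection and implantation alone. Her sections establish that cells died, but cannot explain the seizures. For now, the note should report the events and say that the lesion cannot be separated from the line's susceptibility.

The most useful addition is a group of unlesioned carriers. She should randomize heterozygous littermates to caspase or control virus and operate on them identically. This also checks whether her colony is susceptible, which matters because the evidence for background seizures is narrow and their cause is unsettled.

To obtain a clean baseline, she needs a lesion that can be induced later. She should wait two weeks after surgery, record continuous video-EEG for at least a week, induce the lesion, and record at least four more weeks. For each week, she should subtract the control carriers' mean change in seizure rate from that of lesioned carriers. Baseline seizures would limit her conclusion to worsening of existing epilepsy.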